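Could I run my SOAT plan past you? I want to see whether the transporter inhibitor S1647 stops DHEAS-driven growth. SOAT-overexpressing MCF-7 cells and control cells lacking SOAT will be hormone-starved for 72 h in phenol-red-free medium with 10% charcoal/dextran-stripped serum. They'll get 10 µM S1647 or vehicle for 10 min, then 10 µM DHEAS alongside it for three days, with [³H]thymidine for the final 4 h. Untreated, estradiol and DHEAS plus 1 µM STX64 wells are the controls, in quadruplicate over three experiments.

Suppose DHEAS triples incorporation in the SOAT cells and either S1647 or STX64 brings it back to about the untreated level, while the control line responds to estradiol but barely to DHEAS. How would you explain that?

If I imagine this explanation proving wrong, I look first at what the controls omit, which is S1647 in cells growing without DHEAS. It could suppress DNA synthesis or thymidine uptake directly. To mimic the result, though, it would need to remove about two-thirds of incorporation and happen to land at the untreated level. General toxicity could easily push below that. STX64, a different compound at only 1 µM, reaches the same baseline, and the control line independently shows that the response needs SOAT. I think toxicity is the less likely reading, and estradiol plus each inhibitor would check it cheaply.

Could S1647 instead block sulfatase or estrogen signalling? Thymidine can't locate the block, but I have no reason to prefer a nearly complete second activity over its known action on a transporter this response requires.

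I'd explain it as two sequential steps. SOAT imports charged DHEAS, and steroid sulfatase releases DHEA, which is converted to estrogenic products, probably including androstenediol, that drive DNA synthesis. S1647 blocks entry and STX64 blocks desulfation, so either abolishes the stimulation. The control cells respond to estradiol because it diffuses in, but they admit little DHEAS.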